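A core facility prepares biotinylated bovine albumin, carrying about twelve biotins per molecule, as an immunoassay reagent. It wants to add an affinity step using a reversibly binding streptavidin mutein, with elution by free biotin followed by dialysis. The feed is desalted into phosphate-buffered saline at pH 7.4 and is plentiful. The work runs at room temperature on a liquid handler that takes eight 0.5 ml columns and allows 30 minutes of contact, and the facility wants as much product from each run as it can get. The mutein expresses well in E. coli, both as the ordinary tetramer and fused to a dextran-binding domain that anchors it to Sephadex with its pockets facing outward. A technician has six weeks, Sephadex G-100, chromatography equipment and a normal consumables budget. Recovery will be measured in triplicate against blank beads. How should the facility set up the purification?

With plentiful feed and only 4 ml of bed, output depends on how much albumin each millilitre can bind and release within the time allowed. The fusion is attractive because it needs no coupling chemistry and presents its pockets well, but orientation helps only where the protein can reach.

Sephadex G-100 excludes globular proteins above roughly 150 kDa. A tetramer carrying four dextran-binding domains is likely to be near or beyond that limit, and albumin itself enters only part of the gel. Binding would therefore probably be confined to a thin outer shell of each bead. G-100 is also soft and may compress on a liquid handler. Crosslinked 4% agarose admits both proteins throughout. Random coupling will inactivate some pockets, but the extra accessible volume should more than compensate, although the margin is uncertain.

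Twelve biotins per albumin could hold the product at several sites and slow its release. That applies to either support, and excess biotin should progressively block rebinding, so it is no reason to favour Sephadex. The buffer and temperature suit binding, and the planned dialysis deals with free biotin. Activated agarose is an ordinary purchase, and six weeks is ample.

The recovery test could mislead, however. A small load can give excellent percentage recovery from a column with very little capacity, while a poor yield could reflect either weak capture or incomplete elution. Blank beads reveal only nonspecific binding.

The facility should couple the ordinary tetramer to NHS-activated crosslinked 4% agarose, starting at about 5 mg per ml of bed, and pack all eight columns with it. The triplicate test should load past saturation within the 30 minutes and measure flow-through, washes and biotin eluate, so that milligrams captured and milligrams released are known separately and can set the production load.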